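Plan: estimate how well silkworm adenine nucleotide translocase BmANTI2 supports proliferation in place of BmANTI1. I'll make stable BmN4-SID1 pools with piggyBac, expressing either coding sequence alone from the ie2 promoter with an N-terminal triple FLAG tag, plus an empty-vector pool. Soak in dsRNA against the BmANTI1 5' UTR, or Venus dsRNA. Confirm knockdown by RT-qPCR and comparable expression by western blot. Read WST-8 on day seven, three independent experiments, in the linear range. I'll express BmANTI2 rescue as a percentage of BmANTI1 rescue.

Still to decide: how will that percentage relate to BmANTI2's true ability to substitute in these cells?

The dsRNA targets the 5' UTR, so it removes endogenous BmANTI1 mRNA while sparing both transgenes, which carry only coding sequence. Growth after knockdown therefore depends on the supplied translocase. The promoter and tag are shared, the FLAG blot compares protein levels directly, and pools average out piggyBac insertion effects.

Could the N-terminal tag block mitochondrial import and distort the comparison? These carriers use internal targeting signals and have no cleavable presequence to mask. The tag is also in the same position on two closely related proteins, so a large selective penalty is unlikely.

For the calculation, divide each pool's blank-corrected signal after UTR dsRNA by its signal after Venus dsRNA. Rescue is then 100 × (BmANTI2 − empty vector) / (BmANTI1 − empty vector), calculated for each experiment. The subtraction accounts for growth supported by residual endogenous protein.

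The percentage should be a fair estimate of BmANTI2's ability to substitute over seven days at this expression level. Near 100% means full substitution, near zero means little or none, and intermediate values mean partial substitution.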